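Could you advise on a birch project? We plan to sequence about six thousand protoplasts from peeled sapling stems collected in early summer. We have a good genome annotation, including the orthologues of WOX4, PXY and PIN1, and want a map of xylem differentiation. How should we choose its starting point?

Those orthologues are tempting, but you would be carrying identity markers into new tissue, where other cells may express them. The antibody CC1 normally identifies the cells that insulate nerves, yet after spinal injury it can also stain neurons, for unknown reasons.

In poplar, rays express all three genes and peeling removes most initials, so an endpoint can pose as the start and reverse a lineage. In situ hybridization can appear to confirm this, because rays cross young xylem. Reports are mixed, and birch needs its own test.

Choose the start last. First microdissect rays, vessels and fibers, taking rays from the centre of tangential sections. Match clusters to these whole transcriptomes by correlation and shared upregulated genes, then work backward to separate ray and axial origins.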